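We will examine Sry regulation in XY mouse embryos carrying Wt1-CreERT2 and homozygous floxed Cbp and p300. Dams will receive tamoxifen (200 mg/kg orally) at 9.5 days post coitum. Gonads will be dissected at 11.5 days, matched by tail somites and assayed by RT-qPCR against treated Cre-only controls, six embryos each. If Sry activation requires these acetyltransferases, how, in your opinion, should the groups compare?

Let's draw the timeline first. We give tamoxifen at 9.5 days, when Wt1 is already expressed in the tissue that will form the somatic gonad. Sry switches on at about 10.5 days and peaks near 11.5, so we are targeting the right lineage and sampling at the right time.

Our first question is whether CBP and p300 disappear soon enough. Recombination should occur mostly within roughly 12 to 24 hours, leaving a day or more for existing protein to decay and be diluted by division. With four floxed alleles, some cells will retain a copy, and some early Sry transcription may escape. To erase the difference, though, most supporting cell precursors would need to retain adequate activity through the peak. At this dose, residual expression is much more likely than complete masking.

Next we ask whether Sry could fall for another reason. The Wt1-CreERT2 knock-in disrupts one copy of a known Sry regulator, and tamoxifen can delay development. Our treated Cre-only controls share both influences, and tail somite matching handles general delay, so neither should create the difference.

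We should also consider cell loss, since removing both coactivators can impair proliferation and survival. To mimic a large transcriptional effect, the Sry-expressing population would have to shrink severalfold relative to the rest of the sample within about a day of protein depletion. Some contribution is plausible, but it is unlikely to dominate that early. Gonad size and somatic markers such as Gata4 and Nr5a1 will help us gauge it.

If Sry activation requires these enzymes, we should see clearly lower Sry mRNA in the double-floxed gonads than in Cre-only controls at around 18 tail somites. We should expect some remaining signal from mosaic deletion, and Sox9, if measured, should be reduced as well.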